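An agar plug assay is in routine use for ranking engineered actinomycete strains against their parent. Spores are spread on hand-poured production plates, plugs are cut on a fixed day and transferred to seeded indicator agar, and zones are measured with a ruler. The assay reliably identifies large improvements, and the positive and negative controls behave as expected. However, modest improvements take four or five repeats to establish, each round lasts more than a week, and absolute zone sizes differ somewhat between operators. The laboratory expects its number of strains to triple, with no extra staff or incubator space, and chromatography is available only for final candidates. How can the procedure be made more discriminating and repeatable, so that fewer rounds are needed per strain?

The best gain should come from controlling agar depth and spore density, and scoring every strain against its parent on the same indicator plate. Depth affects both the dose in a plug and its diffusion, while a shared reference cancels much of the day and operator variation.

1. Dispense fixed volumes on a level surface, such as 25 ml per 90 mm production plate. Six-well plates can save space once checked against known strains.
2. Spread equal viable counts from titred, frozen spore aliquots. In Streptomyces, a dense lawn can switch on the parent's production, probably through starvation, and mask an improvement. This doesn't hold everywhere, so first test the parent and a known modest improver at 1,000, 10,000 and 100,000 spores per plate, and adopt the density that separates them most reproducibly.
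3. Use thin, measured indicator agar with a fixed inoculum from one frozen batch. Large square plates allow more direct comparisons.
4. Test three independent cultures per strain, cutting plugs with one borer from similarly covered areas at a consistent position. Extra plugs from one culture are only technical replicates.
5. Randomise positions, include several parent plugs, and allow two hours at 4 °C for diffusion before incubating.
6. Photograph with a scale and measure coded images in ImageJ.
7. Convert zones to potency relative to the parent using dilutions of antibiotic or parent extract, since small diameter changes can mean substantial titre changes.

Validate with the parent and a known modest improver across two operators, and use that scatter to set cutoffs. Then drop clear failures after one round, advance clear winners and repeat only borderline strains. If large zones still bunch together, use smaller plugs or diluted agar extracts before calling those strains failures.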